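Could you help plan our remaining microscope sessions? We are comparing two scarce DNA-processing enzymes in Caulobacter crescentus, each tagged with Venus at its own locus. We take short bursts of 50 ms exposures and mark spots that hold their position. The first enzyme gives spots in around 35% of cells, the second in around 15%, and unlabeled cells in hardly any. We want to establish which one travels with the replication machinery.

Spend the first sessions on two Venus-only strains, one per promoter. Make each by deleting the enzyme's coding sequence from its fusion while preserving the expression signals, then compare brightness and growth.

Your ranking could reverse once these are scored. Free Venus can look immobile in something like three cells out of ten, a background that unlabeled cells cannot reveal and that may differ between promoters. Not every lab sees it, so measure both baselines yourself.

For each pair, record stable and transient spots separately on several independent days. If f is the fusion's stable-spot fraction and b its control's, estimate the specific fraction as (f − b)/(1 − b), provided real and background spots occur independently. Distrust differences comparable to your daily scatter.

Next, image cells that you have verified are not replicating. A fork-associated enzyme must score above both this condition and its Venus-only partner.

Reserve a session for tagged replisome subunits of known stoichiometry. The lowest copy number distinguishable from background is the limit to quote for either enzyme that shows no excess.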